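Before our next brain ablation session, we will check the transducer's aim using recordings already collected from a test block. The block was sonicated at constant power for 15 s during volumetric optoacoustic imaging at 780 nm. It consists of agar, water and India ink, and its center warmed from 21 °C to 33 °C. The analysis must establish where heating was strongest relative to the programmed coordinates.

We will take the greatest fractional signal increase as the heating center. That reading can fail in coagulating brain, where added scattering probably darkens the core, but inked agar does not coagulate and stays optically stable over these temperatures. We will therefore compute (S − B)/B from the last heated frame S and baseline median B, mask voxels with weak baselines, and report the peak's offset from the programmed position. Because findings differ between laboratories, we will confirm that our focal signal builds until switch-off and recovers afterward.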